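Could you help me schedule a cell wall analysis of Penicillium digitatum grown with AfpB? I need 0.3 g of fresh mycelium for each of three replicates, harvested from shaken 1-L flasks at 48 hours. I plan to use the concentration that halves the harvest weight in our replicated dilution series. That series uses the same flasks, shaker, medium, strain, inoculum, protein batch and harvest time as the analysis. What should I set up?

People usually pick a fraction of the microplate MIC, which can leave nothing to harvest: AfpB halts one P. digitatum strain in shaken flasks at MIC/16. Your concentration comes from harvest weights under your final conditions, so that difficulty does not arise and you need no further pilot.

Divide 0.3 g by your per-flask yield at that concentration and round up to get the flasks per replicate. Prepare three such sets, plus untreated controls. Add your chosen dose at inoculation and harvest everything at 48 hours.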